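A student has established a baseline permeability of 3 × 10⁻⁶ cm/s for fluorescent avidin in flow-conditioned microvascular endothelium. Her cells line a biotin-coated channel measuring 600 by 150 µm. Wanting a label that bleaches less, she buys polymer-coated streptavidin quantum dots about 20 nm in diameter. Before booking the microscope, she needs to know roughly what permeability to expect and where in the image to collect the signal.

A reasonable starting estimate is 10⁻⁵ cm/s, some three to four times her avidin value. Diameter alone would suggest an almost impermeant particle, but that reasoning presumes a common pathway. Albumin-sized avidin slips between cells, whereas such dots seem to cross the cells themselves. Their amphiphilic coat may explain this, although that is unproven and other formulations may differ.

She should therefore collect signal over whole cells, since regions drawn only on junctions would miss most of it. Once cell-free calibration shows a linear response and ample biotin, she can introduce 0.1 µM dots in 1% albumin. The luminal signal gives I₀, and briefly flushed images taken two minutes apart for twenty minutes give the slope dI/dt. With both expressed as amounts in one segment, P = (dI/dt)(V/A)/I₀. Her volume-to-area ratio is (600 × 150)/[2(600 + 150)] = 60 µm, or 0.006 cm.

A broad glow interrupted by dark nuclei would support the expected pathway. The result stays an apparent permeability until a biotin-free channel excludes cytoplasmic retention, and she should keep using avidin for questions about junctions.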